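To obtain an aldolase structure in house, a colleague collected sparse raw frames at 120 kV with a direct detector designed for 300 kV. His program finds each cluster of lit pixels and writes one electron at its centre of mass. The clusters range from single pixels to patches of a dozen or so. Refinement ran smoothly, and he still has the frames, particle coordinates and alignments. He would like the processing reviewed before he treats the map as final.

The step to change is the placement of large clusters. At 120 kV they can account for roughly a quarter of the electrons, and their centre of mass is a poor guide to the entry point. A weak tail of charge, probably from backscattering, drags it sideways. The brightest pixel is clearly better, and dividing the count evenly over the cluster is better again. He should recount as follows.

1. Threshold the gain-corrected frames, join connected pixels into events and keep each event's pixel list.
2. Make a reconstruction for each event size, with equal event counts and the same particles and alignments. Set the cutoff at the size where the half-map Fourier shell correlation (FSC) worsens sharply. Five pixels is a sensible first choice.
3. Leave events below the cutoff at their sub-pixel centres of mass, which locate them well.
4. For each event at or above the cutoff, add 1/N to each of its N pixels. It still contributes one electron, but its uncertain position adds less high-frequency noise. Further weighting adds little.
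5. Reconstruct from all events under both the old and new rules, holding alignments fixed. In each shell, calculate the signal-to-noise ratio as SNR = 2FSC/(1 − FSC), and plot new SNR divided by old. A useful change gives a ratio that rises above one toward high frequency.
6. Reprocess the recounted movies from motion correction onward, since cleaner images also align better.

With alignments fixed, he should expect resolution to improve by only a tenth of an ångström or two at most. Full reprocessing may give more, particularly for a smallish particle. The evidence comes from a single detector model, so he should confirm the ranking by reconstructing his large events under all three rules. Chromatic aberration may still limit the final map at this voltage.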